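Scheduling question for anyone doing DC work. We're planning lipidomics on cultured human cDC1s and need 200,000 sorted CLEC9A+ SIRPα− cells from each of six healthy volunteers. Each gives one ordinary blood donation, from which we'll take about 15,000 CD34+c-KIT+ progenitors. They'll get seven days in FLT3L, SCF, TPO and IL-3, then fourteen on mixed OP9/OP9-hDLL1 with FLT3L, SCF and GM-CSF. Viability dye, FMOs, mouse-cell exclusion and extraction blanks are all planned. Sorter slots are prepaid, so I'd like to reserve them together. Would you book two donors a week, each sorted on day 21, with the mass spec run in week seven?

Getting 200,000 sorted cells from 15,000 progenitors requires about thirteen recovered cDC1s per starting cell. If harvesting and sorting lose a third to a half, each culture must actually produce twenty to twenty-seven. The calendar itself works, since donors started in weeks one to three are sorted in weeks four to six. The booking therefore rests on yield.

Where does confidence in that yield come from? Cytokine expansion followed by Notch-ligand feeder culture was established largely with cord blood progenitors, which proliferate exceptionally well. Yours come from unmobilized adult blood. Adult progenitors can make cDC1s, but they generally expand less and vary considerably between donors. The same cytokines and twenty-one days could produce the right phenotype in far too few cells, and all six donors have to reach the target.

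Do the planned controls help? Viability dye, FMOs and mouse-cell exclusion make misidentification unlikely, and blanks reveal extraction background, but none adds cells. Extending a sparse culture might not rescue it and would miss the prepaid slot. Pooling donors would sacrifice your biological replicates.

Is 15,000 really the limit? An ordinary donation usually contains several hundred thousand CD34+ cells or more before isolation losses, so a larger input may well be available. That is the most direct remedy, but how much larger depends on a yield you have not yet measured.

I would hold off on the block booking and first take two adult donors through the full protocol, including the sort, freezing their surplus progenitors. If both comfortably exceed 200,000 recovered cells, say by twofold, book the remaining donors at two a week and keep the pilot samples frozen for the common mass spec run. If either falls short of that margin, use the poorer yield to scale up the input and number of wells before reserving. If a donation cannot supply that input, move to leukapheresis. Fix the mass spec date once the pilot counts are in.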